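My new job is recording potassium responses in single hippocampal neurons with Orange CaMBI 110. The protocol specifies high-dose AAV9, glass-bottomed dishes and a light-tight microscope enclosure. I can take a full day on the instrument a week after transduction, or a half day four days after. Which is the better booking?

Stray light is everyone's first fear with bioluminescence, but the enclosure deals with that.

What really separates the slots is how much material builds up in a confined space. Past a certain loading, molecules can settle into forms that do nothing. I remember that gel films packed with more of a poorly soluble drug can release less of it, probably because it precipitates inside.

My neurons would be loading themselves for three extra days, so the longer session could buy me fewer usable cells. With this sensor, overexpression produces fluorescent puncta, and those cells are nearly dark in bioluminescence and unresponsive. Experience is limited, but even day 5 can be too late.

I'll take day 4, check the fluorescence pattern from day 3, and drop punctate cells before opening their traces. For signal, I'll rely on a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures.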